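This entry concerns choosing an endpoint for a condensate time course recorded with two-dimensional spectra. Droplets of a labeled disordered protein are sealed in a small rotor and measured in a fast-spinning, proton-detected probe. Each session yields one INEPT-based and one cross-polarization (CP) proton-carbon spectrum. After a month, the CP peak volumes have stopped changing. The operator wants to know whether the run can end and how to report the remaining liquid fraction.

Keep measuring, and do not convert raw INEPT volumes into a liquid fraction. INEPT peaks can grow and narrow for weeks, even after CP levels off. Solid may enclose a liquid interior whose protein probably tumbles faster with age, preserving more signal during transfer. Proton detection is subject to the same effect.

1. Give each signal its own expected curve. Let CP rise to a plateau, and let INEPT dip slightly and then increase. Remove any constraint that forces decay.

2. Review the start. Both spectra should be recorded right after packing and repeatedly for two days, using one-dimensional versions if necessary. Solid can appear within hours, so never subtract the first CP spectrum as a blank.

3. Fit the two initial slopes independently. A mismatch may reflect protein with intermediate motion that neither experiment sees.

4. Add sessions over the coming weeks, treating differences of about 10% as within uncertainty.

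5. Examine widths alongside volumes. Narrower peaks and newly resolved J multiplets suggest faster motion. Measure the proton and carbon transverse relaxation times, T2H and T2C, and divide each volume by exp(−tH/T2H − tC/T2C). Here tH and tC are the total transfer delays on each nucleus, including the return transfer. The corrected volume approximately tracks the mobile population, which can fall while the raw volume rises.

6. Exclude other causes of sharpening. Run gels on supernatants from samples aged alongside the rotor. Fragments indicate proteolysis, and a strengthening intact band suggests dissolution. Verify that droplets are still visible.

7. Account for sample form. A continuous dense phase may show little dip, a weaker late increase and slower CP growth than dispersed droplets.

The evidence for this pattern is narrow, and findings differ between labs. It may fail where condensates harden throughout or RNA suppresses aging, so use steps 5 and 6 to check your own sample.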